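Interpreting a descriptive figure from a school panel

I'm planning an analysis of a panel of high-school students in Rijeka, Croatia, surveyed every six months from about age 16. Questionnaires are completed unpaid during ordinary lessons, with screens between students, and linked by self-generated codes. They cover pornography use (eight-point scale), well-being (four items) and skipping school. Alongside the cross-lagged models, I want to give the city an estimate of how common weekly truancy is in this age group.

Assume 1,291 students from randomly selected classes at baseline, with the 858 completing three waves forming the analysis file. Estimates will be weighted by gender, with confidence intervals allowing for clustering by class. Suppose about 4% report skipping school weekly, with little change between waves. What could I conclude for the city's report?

I first need to ask how a student gets into this file. They have to be sitting in a lesson on three survey days and supply a matching code each time. Skipping school is therefore both the thing being counted and a direct cause of exclusion. If a weekly truant misses roughly 25% of lessons and other students miss 7%, their chances of attending three given sessions are about 42% and 80%. That alone would make a true prevalence of a little over 7% appear as 4%.

I can check the scale against the losses. About 34 of the 858 retained students report weekly truancy, and 433 students were lost. If 10 to 20% of those were weekly truants, which is a rough but plausible range, baseline prevalence would be about 6 to 9%. Even that omits students absent at baseline. Gender weights cannot restore them, and clustered confidence intervals only describe uncertainty around the biased figure. The flat trend doesn't reassure me either, because students whose attendance deteriorates tend to leave the file.

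I also wonder whether those lost differ in pornography use. That deserves a check for the cross-lagged models, but it affects this estimate only through its association with truancy, which would need to be very strong to rival selection on attendance itself. Similar pornography use among leavers and completers would not validate the 4%.

So I would tell the city only that about 4% of students who were present and linked at three waves reported weekly truancy. The citywide rate is probably higher, plausibly around double, and these data do not show that it is stable. I would recalculate using all 1,291 baseline respondents, compare baseline truancy between those retained and lost, and label even that estimate as probably low. A defensible city figure needs school records of unexcused absence or follow-up surveys of absentees.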